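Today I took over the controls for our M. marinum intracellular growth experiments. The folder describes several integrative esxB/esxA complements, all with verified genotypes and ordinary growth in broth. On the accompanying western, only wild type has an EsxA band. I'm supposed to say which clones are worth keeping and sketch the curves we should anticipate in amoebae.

What does that western actually tell me? These clones contain less EsxA than wild type in broth, but they may still make enough, since growth seems to require very little. I'll keep them all and pencil their curves near wild type.

The evidence for that expectation is narrow, so I'll name three clones now and test them beside wild type and the mutant in three independent infections. With fold changes at 72 hours, I'll report (complement − mutant)/(wild type − mutant) for each. Values reliably near one will satisfy me, even if no band ever appears.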